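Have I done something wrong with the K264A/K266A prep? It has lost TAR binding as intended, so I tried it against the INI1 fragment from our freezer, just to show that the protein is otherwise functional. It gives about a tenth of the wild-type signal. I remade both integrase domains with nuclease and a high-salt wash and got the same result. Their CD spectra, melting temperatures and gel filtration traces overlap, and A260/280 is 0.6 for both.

No, your prep looks fine, and the loss of INI1 binding is very likely real. The Rpt1 region of INI1 and TAR are both negatively charged and compete for overlapping basic surfaces on the integrase C-terminal domain, so K264A/K266A impairs both interactions to a similar extent. Assuming your fragment contains Rpt1 (roughly residues 183 to 248), you happened to choose a control that needs the same surface.

There's no need for a third prep. Your matching CD, melting and gel filtration data argue against misfolding or aggregation, and 0.6 indicates essentially no nucleic acid carryover.

For a functional control, put the substitutions into full-length integrase and test binding to the LEDGF integrase-binding domain, which contacts the core and N-terminal domains. Run an INI1 pull-down alongside, as this mutant's defect is less certain in the full-length protein. Strand transfer is a less clean test because the C-terminal domain also binds DNA. For the isolated domain, your existing folding data are the appropriate evidence.

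To confirm the overlap, titrate unlabelled TAR into the wild-type INI1 assay, leaving out nuclease, and look for the signal to fall. Use about 100 mM NaCl, since high salt weakens RNA binding, and include an unrelated stem-loop, which should compete poorly. Run a binding curve too if you want to quote an affinity, since a tenth of the signal needn't mean tenfold weaker binding. Report the mutant as defective for both partners, and avoid attributing any viral phenotype to RNA binding alone.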